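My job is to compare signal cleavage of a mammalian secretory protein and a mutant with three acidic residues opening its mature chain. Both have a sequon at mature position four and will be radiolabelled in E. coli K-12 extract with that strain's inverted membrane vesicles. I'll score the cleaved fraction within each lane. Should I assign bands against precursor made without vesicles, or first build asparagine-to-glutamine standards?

Unequal translation yields needn't trouble me, because each lane supplies its own denominator. What makes me pause is an edit touching a second site, since one change can upset two processes and confuse their effects. With ER membranes, acidic residues here can prevent glycosylation despite normal cleavage, putting the mutant one glycan below wild type. That happens only with some mutants, so there I'd check with matched standards and Endo H.

But such a difference requires machinery that glycosylates wild type, and K-12 membranes have no oligosaccharyltransferase. Neither protein will carry an N-glycan, so glutamine standards would add nothing. I'll run each construct beside its own precursor and divide mature signal by mature plus precursor, allowing for any label removed with the signal peptide.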